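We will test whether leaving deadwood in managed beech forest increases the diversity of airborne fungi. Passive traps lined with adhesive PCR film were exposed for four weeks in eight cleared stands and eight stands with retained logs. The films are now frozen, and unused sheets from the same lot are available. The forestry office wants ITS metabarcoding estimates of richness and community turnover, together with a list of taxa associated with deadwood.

Every diversity estimate depends on recovering the trapped DNA, so the film itself will be bead-beaten. We will not soak it in acetone or ethanol and extract the dried residue. That route can leave nothing amplifiable, and any reads obtained could mainly reflect contaminants.

**Validation before using field material**

1. We will beat spiked spare film and inspect its adhesive. Bio-Rad Microseal 'B' withstands this treatment, whereas glue that sheds in clumps can abolish the signal.
2. We will dry a tenfold spore dilution series onto film overnight and extract it alongside identical aliquots without film, unused film and reagent blanks.
3. We will fit Cq = m × log10(copies) + b to qPCR standards and report efficiency as 10^(−1/m) − 1. Total copies will be 10^((Cq − b)/m) × elution volume / template volume.
4. We will proceed if film copies divided by no-film copies is near one. The lowest consistently amplifying load will be our detection limit.

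**Field samples**

1. We will cut three 3 × 1 cm pieces per trap to allow for patchy deposition, folding each loosely with only its edges touching.
2. Each piece will enter its own PowerSoil Pro bead tube with 800 µL of lysis buffer.
3. Tubes will receive two sets of three 45-second cycles at 4.5 m/s, with 15-second pauses and cooling on ice after each set.
4. We will finish the kit protocol, elute in about 36 µL and confirm amplification before sequencing samples and blanks.

**Ecological analysis**

After screening for contaminants, we will combine pieces by stand and compare richness at equal read depth, community dissimilarity and taxon occurrence between treatments. Recovery has been checked for few species, so our spikes will include wood-decay fungi, and an undetected taxon will not be declared absent.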